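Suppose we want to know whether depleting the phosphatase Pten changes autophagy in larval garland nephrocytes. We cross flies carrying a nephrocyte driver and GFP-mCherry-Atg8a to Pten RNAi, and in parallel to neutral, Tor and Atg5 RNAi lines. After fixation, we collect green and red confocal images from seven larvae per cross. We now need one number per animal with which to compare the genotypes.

Measure mean GFP over the entire cell, and take a fall to mean more autophagy. This follows from the reporter's turnover.

Let it be made at rate s and removed at rate (a + b)G, where G is its concentration, a represents autophagy and b covers other losses. At steady state, G = s / (a + b).

Nephrocytes seem to destroy captured reporter too fast for large labeled vesicles to accumulate. Raising a therefore lowers G and can push spots below threshold, so counting them may invert the answer. Leftover mCherry is irregular and cannot serve as a denominator.

Matching driver, temperature and UAS number should hold s constant. If b is also unchanged:

G / G₀ = (a₀ + b) / (a + b),

where zero marks the neutral control. Estimate this ratio by dividing each larva's average background-subtracted GFP by the mean of control larvae. Values below one imply a > a₀, unless Pten loss has altered synthesis or cell size.

The model is uncalibrated, and laboratories report mixed results. Verify that Tor RNAi dims your cells and Atg5 RNAi brightens them.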